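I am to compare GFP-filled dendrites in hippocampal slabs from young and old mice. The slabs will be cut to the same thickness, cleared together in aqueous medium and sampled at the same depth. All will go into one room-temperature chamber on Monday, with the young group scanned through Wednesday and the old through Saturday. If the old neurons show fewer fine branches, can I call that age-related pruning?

Most people would ask about light loss with depth, but I will be looking through the same distance of tissue in both groups.

What does differ is their place in the queue. Material that has not been stabilised keeps deteriorating after preparation, so a difference in delay can pass for a difference in biology. I know this from cattle blood, whose neutrophils begin dying within hours even in the refrigerator. Tubes left until evening make a healthy animal's defences look weak.

My cells are past dying, but GFP dims while standing at room temperature, and scanning bleaches it further. The old slabs get about three extra days in the chamber. Their faintest branches would disappear first, just as with pruning, so I could not make the claim.

I will alternate young and old slabs, and put 1% (w/w) EDTP (Quadrol) in the matching solution, the agarose and the chamber, where it is needed to prevent washout. Nobody knows how it works, but it brightens GFP and partly protects it over days. For our medium I will trial 1 g per 99 g, recheck the refractive index, and compare retention against a pH-matched control, taking baselines after equilibration. On Saturday I will rescan Monday's first field to see how much signal has still been lost.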